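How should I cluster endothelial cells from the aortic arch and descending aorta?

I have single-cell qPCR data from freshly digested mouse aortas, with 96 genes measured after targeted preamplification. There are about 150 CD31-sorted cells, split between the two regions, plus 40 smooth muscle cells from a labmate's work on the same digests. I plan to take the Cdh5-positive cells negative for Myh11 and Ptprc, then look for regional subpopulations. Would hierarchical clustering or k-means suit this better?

Hierarchical clustering is a sensible start, but your Myh11 filter matters much more, because it may leave nothing to cluster. Endothelium fresh from the aorta can be weakly Myh11-positive in every cell. After preamplification, a positive/negative call puts those traces in the same bin as the abundant transcript in muscle. Your labmate's cells let you tell them apart.

1. Restrict the data to intron-spanning assays, which avoid signal from genomic DNA, and to visually confirmed singlets expressing Gapdh and Hprt.

2. Convert to expression with 2^(LoD − Ct). The detection limit, LoD, is usually 24, and nondetects become zero.

3. Before any lineage filtering, overlay Myh11 for your cells and the muscle cells. A low signal across your population calls for a threshold. A few cells as strong as muscle are likely contaminants or doublets.

4. Try cutoff = (candidate median Ct + muscle median Ct) / 2, and accept it only if it sits in a clear gap. Keep Cdh5-positive cells with Myh11 Ct above it or undetected. Label overlapping cells ambiguous.

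5. Verify with independent genes. Expect Gpr116 and Eltd1 in most retained cells, and little or no Lgr6 or Mrgprf, which mark aortic smooth muscle. High levels of both pairs point to a doublet.

6. Leave your Ptprc rule alone unless that marker also shows widespread background. Count what each rule removes from each region, and investigate any that takes most cells.

Then cluster on log2(expression + 1), and repeat with the cutoff one or two cycles higher and lower. Be wary of a cluster that vanishes, or whose defining genes rise with residual Myh11.

This background has been described in very few cells, so let step 3 decide whether you have it. Its source could be transcription or carried-over RNA, which means that weak Myh11 alone cannot justify labelling a cluster as undergoing mesenchymal transition.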